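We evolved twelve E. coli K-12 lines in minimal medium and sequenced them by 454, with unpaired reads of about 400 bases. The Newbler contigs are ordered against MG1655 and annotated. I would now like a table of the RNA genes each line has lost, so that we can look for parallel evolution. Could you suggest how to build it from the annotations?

These drafts arise by joining overlapping reads, so contigs break at repeats longer than a read, and ordering discards short pieces. Tandem tRNA arrays tend to vanish whole, along with most tRNAs in rRNA operons. Expect about 46 of the reference's 86 even without any deletions, regardless of extra coverage. Simply comparing annotations would therefore produce false parallel losses. Mark every tRNA in those loci as unassessable, keeping no representative copy. Build your table from genes in unique sequence, and check each candidate loss by aligning to the reference.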